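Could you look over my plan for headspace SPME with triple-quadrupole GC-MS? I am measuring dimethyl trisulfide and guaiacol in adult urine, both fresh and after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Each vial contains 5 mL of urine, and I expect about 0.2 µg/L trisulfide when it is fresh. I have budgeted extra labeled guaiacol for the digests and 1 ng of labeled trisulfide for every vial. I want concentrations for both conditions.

A run with that spike would probably give you digest concentrations extrapolated beyond the trisulfide curve. Although dimethyl trisulfide has no obvious conjugation site, expect the treatment to raise it roughly fifteenfold. This happens in the sample, so changing instruments does not avoid it.

Make two standard mixtures. For digests, use spike = fresh concentration × urine volume × expected increase. Your 1 ng suits fresh urine, but digests need about 0.2 ng/mL × 5 mL × 15 = 15 ng. For guaiacol, start with a factor near 600. Add the standards after incubation and let them equilibrate before exposing the fiber.

Calibrate analyte-to-standard ratios from 1:5 to 5:1, checking that fiber and detector remain linear. These factors rest on limited evidence, so pilot several individual urines and move each spike toward 1:1. Keep spare urine for reruns, and inspect the digests for new interfering peaks.

Describe the extra trisulfide as released or formed by treatment, because its precursors are unknown.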